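Nuclear staining is meant to let software count cells, one nucleus apiece. After high doses of the inhibitor FDI-6, however, many cells show no nucleus with Hoechst dye, for reasons unknown. They escape analysis, and nuclear damage is understated.

Nissl staining likewise identifies neurons, but can fail in those overloaded with a reporter gene, possibly through disturbed protein synthesis. Either way, the method is blind to badly affected cells.

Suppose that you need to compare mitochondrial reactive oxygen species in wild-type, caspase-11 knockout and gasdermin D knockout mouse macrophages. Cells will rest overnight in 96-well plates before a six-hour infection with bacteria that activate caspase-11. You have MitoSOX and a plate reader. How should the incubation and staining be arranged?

These groups differ in vulnerability, and a group that loses its responders under-reports its response. Here wild-type cells lyse while both knockouts persist, so a real wild-type excess can vanish. A second stain might rescue the counts above, but cannot restore lysed macrophages. Use glycine, which suppresses rupture and leaves gasdermin pores functional.

1. Prepare every genotype, infected and uninfected, with and without 5 mM glycine.
2. Add glycine an hour before infection and keep it in all subsequent solutions.
3. Assay supernatant lactate dehydrogenase before staining. Protected wild types should roughly match knockouts; otherwise, shorten or weaken the infection.
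4. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read at 510/580 nm.
5. Subtract blanks, normalize to matching uninfected wells, and test whether glycine uncovers higher wild-type signal.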